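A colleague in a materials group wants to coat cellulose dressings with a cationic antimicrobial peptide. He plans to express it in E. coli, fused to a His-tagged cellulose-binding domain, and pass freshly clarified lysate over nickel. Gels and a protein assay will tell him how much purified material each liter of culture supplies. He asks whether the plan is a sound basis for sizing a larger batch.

He could badly underestimate what each liter can supply. Soluble cationic fusions can escape nickel capture and leave a mostly contaminated eluate. Overnight sarkosyl corrects much of this for GFP and interferon gamma fusions. With a cellulose-binding partner, the benefit is something to expect and confirm.

He should lyse in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors, add sarkosyl to 0.2% before clarifying, and mix gently for 15–18 hours at room temperature. After clarification, loading and washing, he should elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl, then dialyze against 166 mM sodium bicarbonate pH 8.0.

Alongside, he should run two equal portions of that lysate without detergent, one loaded promptly and one held overnight, all on equal, excess resin. Blots of flow-through and wash will reveal losses. After dialysis, he should compare yield, purity, aggregation, cellulose binding and antimicrobial activity. He should scale up with sarkosyl if it clearly gives more pure, functional, unaggregated protein, and otherwise use the better detergent-free route.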